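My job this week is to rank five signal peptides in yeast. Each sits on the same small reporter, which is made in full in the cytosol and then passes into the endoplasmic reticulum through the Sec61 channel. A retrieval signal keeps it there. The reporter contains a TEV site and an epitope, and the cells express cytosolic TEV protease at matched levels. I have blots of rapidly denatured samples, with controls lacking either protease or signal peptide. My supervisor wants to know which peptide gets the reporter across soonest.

Before I trust the uncut band, I should ask whether the protease could follow the reporter in. That is the worry with peroxisomes, which import folded proteins with partners attached. Cutting can apparently continue inside them, and one has to image where a released fluorophore ends up.

My reporter goes through Sec61 as an unfolded chain. A bound, folded protease cannot fit through with it, and TEV has no signal peptide of its own here. Whatever reaches the lumen whole should stay whole, so the blots will do.

I will assign the bands from the controls, allowing for signal peptide removal, and confirm that the reporter without a signal peptide is almost fully cut. Then I will subtract background on an unsaturated exposure and calculate intact/(intact + cleaved) for each lane. I will compare all five at one protease level that leaves both forms measurable, using independent cultures. Unequal fragment stability could shift the absolute values, so I will report an order, with the highest intact fraction marking the quickest entry.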